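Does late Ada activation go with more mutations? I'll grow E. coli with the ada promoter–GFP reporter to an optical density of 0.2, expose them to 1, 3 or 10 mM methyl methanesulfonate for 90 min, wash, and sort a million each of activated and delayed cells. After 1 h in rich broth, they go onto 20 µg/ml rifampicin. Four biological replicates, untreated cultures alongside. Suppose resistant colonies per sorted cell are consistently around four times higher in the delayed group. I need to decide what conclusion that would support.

I first wonder about the denominator, because a sorted cell is not necessarily a surviving cell. The delayed gate could contain dead or badly damaged cells, particularly at 10 mM. But those cannot form resistant colonies, so they would lower the delayed group's score. Correcting for poorer survival would enlarge the fourfold difference.

Next I consider the hour in broth, which is short for fixing mutations and replacing sensitive RNA polymerase. To create the result through growth alone, delayed cells would need about two more doublings than activated cells within that hour. That is implausible after MMS, and the less protected cells should, if anything, recover more slowly. The short recovery probably undercounts mutants, with no good reason to favour the delayed group.

Could existing resistant mutants simply sort as delayed because altered polymerase affects the reporter? At a rough spontaneous frequency of one in ten to a hundred million, I would expect well under one per million cells, and the untreated cultures check that background. They would not readily explain a consistent excess after treatment.

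I would conclude that cells still lacking Ada activation at 90 minutes yield about four times as many rifampicin-resistant mutants per sorted cell, so late activation does go with more mutations. That fits longer exposure to unrepaired O6-methylguanine, although sorting alone does not prove that the delay causes the excess. I would report each dose separately, and plate an aliquot without rifampicin if I wanted the frequency per survivor, which is probably at least as different.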